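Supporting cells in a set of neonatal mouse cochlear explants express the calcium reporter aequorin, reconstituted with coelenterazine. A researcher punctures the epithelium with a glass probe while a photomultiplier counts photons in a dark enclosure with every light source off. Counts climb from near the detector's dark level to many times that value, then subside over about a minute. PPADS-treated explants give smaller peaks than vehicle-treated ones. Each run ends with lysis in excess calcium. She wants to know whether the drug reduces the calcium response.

The analysis follows from where the photons originate. Under two-photon excitation, injured cochlear tissue can brighten without an indicator, with a duration and PPADS sensitivity resembling those of calcium. Such recordings need identically injured indicator-negative controls. Here, however, nothing illuminates the explant. There is no excited tissue fluorescence, and a change in scattering cannot create a large burst of light. The standard aequorin calculation therefore applies.

Let L(t) be the count rate after subtracting dark counts. Each aequorin molecule discharges once, with a rate constant k that rises steeply with calcium. If N(t) molecules remain and the detection efficiency is e, then L(t) = e × k(t) × N(t).

Summing all dark-corrected counts from time t through the final lysis gives R(t) = e × N(t). Dividing yields k(t) = L(t)/R(t), which corrects for both expression level and reporter consumption.

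She should compare peak k between PPADS and vehicle, with animals as replicates. A consistently lower peak supports a reduced calcium response.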